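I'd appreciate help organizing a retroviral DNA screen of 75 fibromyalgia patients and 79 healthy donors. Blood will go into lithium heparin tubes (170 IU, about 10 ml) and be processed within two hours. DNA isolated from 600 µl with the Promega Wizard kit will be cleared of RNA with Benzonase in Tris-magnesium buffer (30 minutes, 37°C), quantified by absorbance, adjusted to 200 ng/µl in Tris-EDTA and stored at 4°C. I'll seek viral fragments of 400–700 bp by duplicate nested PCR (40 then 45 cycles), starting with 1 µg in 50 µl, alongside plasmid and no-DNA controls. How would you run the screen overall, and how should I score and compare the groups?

The screen depends on intact stretches of 400–700 bp reaching the PCR, so the RNA removal step needs attention. Benzonase degrades both DNA and RNA, and magnesium-containing buffer at 37°C provides its working conditions. A dose sufficient to clear RNA in 30 minutes will also reduce genomic and proviral DNA to short fragments. Adding EDTA afterwards cannot repair them.

The loss could easily go unnoticed. Digestion products still absorb at 260 nm, so samples could be adjusted to an apparent 200 ng/µl. Untreated plasmid would amplify and no-DNA controls would stay blank, while both groups would appear negative regardless of infection.

Heparin is a second concern. At about 17 IU/ml of blood, modest carryover through a precipitation-based extraction can inhibit PCR, especially with 1 µg of template. Its effect is less certain than the digestion, but easily avoided. Finally, 85 nested cycles can reveal a few contaminating plasmid or amplicon molecules, which would be the likeliest source of any convincing viral bands under the present plan.

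As written, the screen would give uninformative negatives. Blood should instead go into EDTA tubes, and Benzonase should be replaced with DNase-free RNase A before DNA precipitation. Each extract should show high-molecular-weight DNA, amplify a single-copy human target of at least 700 bp, and detect a low-copy plasmid spike in a separate reaction containing the full 1 µg, roughly 150,000 cells' worth. Extraction blanks should accompany each batch, with pre- and post-PCR work separated. A sample is positive when both duplicates give the expected, sequence-confirmed product with clean blanks, and negative only when both are blank and its controls pass. Discordant or failed samples need fresh extraction and are reported as indeterminate if unresolved. Positive proportions among evaluable patients and donors can then be compared by Fisher's exact test. With valid assays, zero positives would put the 95% upper limit on detectable prevalence at roughly 4% in each group.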